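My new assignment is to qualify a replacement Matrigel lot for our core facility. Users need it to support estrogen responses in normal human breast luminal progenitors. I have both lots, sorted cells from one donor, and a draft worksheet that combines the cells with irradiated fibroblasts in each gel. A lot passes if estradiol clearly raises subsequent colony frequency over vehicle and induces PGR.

Fibroblasts raise progenitor frequency even without estradiol, so they could make a good lot fail. I will compare lots using 50,000 progenitors alone per 96-well gel, dense enough to persist, and save feeders for colony plating.

PGR is usually inducible, but I cannot fail cultures just for flat PGR and TFF1. I will read PGR alongside GREB1, H19 and ESR1 at 24 hours, possibly adding treatment day seven.

With sparse evidence and conflicting results across labs, I should first verify in our old lot that vehicle holds input frequency and estradiol roughly doubles it.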